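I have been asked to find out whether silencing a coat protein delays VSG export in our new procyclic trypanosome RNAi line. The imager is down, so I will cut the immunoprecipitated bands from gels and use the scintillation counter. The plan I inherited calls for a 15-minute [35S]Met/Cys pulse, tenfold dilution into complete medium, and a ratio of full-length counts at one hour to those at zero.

My ratio assumes that labeling ends at zero. In some such lines it continues for up to 30 minutes after dilution, replacing exported counts and making export look slow. Two samples could hide that completely. I will first sample induced and uninduced cultures at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide, and sum full-length and released VSG. Unless the drug-free totals stay flat, both cultures get chase medium already containing the lowest dose that stops incorporation. I will also compare later decay rates, since the drug might alter trafficking.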